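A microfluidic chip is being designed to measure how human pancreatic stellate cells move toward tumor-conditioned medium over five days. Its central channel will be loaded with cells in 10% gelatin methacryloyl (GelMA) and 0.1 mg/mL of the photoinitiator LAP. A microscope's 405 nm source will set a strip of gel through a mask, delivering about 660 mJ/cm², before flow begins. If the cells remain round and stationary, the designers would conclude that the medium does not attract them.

1. Why would that conclusion be premature?

In ordinary cast GelMA, and even without gel, LAP plus this much 405 nm light kills human pancreatic stellate cells and stops their growth. The chip exposes them to the same pair. If losses are similar there, stationary cells would say little about attraction.

2. How should the cells be prepared?

Use the pretreatment that improves their survival and spreading in cast gels. Incubate them at 37 °C for two hours in medium with 5 mM N-acetylcysteine, an antioxidant, diluted from a pH 7 stock. Remove it with three phosphate-buffered saline washes. Harvest the cells, resuspend at a million per mL in the gel mixture, then load and illuminate promptly. Perfuse with the planned media, and allow for some death.

3. How should the designers decide whether the chip is ready?

The size of the benefit could differ under flow, so they should load chips with pretreated and untreated cells. On days 1 and 7, they should compare live/dead staining, counts and shape, because survival alone does not show that cells can grow. If pretreatment helps, they should adopt it, confirm movement toward a known attractant, and then test the tumor medium.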